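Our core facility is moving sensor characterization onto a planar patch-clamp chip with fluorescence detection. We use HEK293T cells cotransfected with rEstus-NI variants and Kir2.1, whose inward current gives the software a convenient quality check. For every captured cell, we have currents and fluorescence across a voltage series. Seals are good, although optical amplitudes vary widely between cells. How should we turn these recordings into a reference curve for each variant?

Each trace arises from a cell that took up its own amounts of two plasmids, and its optical response depends on both. Kir2.1 alters ASAP-type sensors even when voltage is perfectly controlled. At equal DNA masses, expect rEstus-NI to lose about half its response. Heavy expression can move the midpoint positive by tens of millivolts or flatten the curve. Averaging would build this distortion into your references, and series-resistance compensation cannot remove it because it requires no current.

The most important change is to record new curves without Kir2.1.

1. Prepare sensor-only cells, since the chip already sets the voltage. If the software needs an inward current, prepare a parallel set with Kir2.2. Keep a Kir2.1 set to assess your old data.
2. Step the parent and several variants from −120 to +80 mV, dividing fluorescence by its value at −120 mV.
3. Fit every cell to F(V) = Fmax − A/(1 + exp(−(V − Vh)/k)), where A is amplitude, Vh is midpoint and k is slope factor. Do not trust parameters from almost flat traces.
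4. Find ΔF = F(−120) − F(+80) and loss = 1 − ΔF(with channel)/ΔF(alone). Adopt Kir2.2 only if losses and midpoint shifts are small and variant rankings survive.
5. Plot ΔF against current density at −120 mV. Extra scatter and weaker signals at larger currents point to interference. To exclude clamp error, repeat with nonconducting Kir2.1-V302M, which should still suppress the signal.
6. Should Kir2.1 have to stay, try the sensor substitution A79W, and characterize its voltage curve and speed as a new variant.
7. Label each reference with its channel background, so users can match it to their cells. Taking 480/400 nm excitation ratios does not remove this need.

Direct binding is the likely explanation, but it remains an inference. These controls work without assuming it.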